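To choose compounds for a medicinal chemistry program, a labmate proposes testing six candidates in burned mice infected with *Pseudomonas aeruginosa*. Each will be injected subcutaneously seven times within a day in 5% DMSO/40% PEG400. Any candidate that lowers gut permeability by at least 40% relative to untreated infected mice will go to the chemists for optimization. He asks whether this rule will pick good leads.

All six could pass while doing nothing. Repeated injections of this vehicle reduce gut leak by about half in this model, and lessen gut inflammation and bacterial spread as well. He needs a vehicle-only group matched for volume, site and schedule, with his threshold reset against it.

It isn't settled whether the solvents or the added fluid provide the benefit, so any vehicle change should follow a pilot comparing vehicle, equal-volume saline and no injections. He should send the chemists only candidates that clearly outperform matched vehicle.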